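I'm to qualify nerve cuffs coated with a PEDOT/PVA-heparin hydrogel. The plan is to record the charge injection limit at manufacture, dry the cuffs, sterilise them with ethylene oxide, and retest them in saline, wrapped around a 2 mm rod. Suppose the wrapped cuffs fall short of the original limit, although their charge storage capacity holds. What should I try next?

My two readings would be separated by several treatments, yet I'd be tempted to blame only the last. Any processing can change a material, and its effect gets charged to whichever step is under study.

In the related PEDOT/PVA-taurine coatings, limited evidence says that drying plus ethylene oxide lowers the injection limit, even when storage capacity initially holds. For heparin coatings that's only a suspicion, but I could end up redesigning a cuff that tolerates bending perfectly well.

So I'd leave out the rod. I'd soak new cuffs in buffered saline for 24 hours and pulse-test them, then dry, sterilise, aerate and fully rehydrate them, and repeat the test identically. Others would only be dried and rehydrated. If processing is responsible, the drop should appear without wrapping. Either way, the sterilised, rehydrated limit becomes my baseline for bending tests and implantation.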